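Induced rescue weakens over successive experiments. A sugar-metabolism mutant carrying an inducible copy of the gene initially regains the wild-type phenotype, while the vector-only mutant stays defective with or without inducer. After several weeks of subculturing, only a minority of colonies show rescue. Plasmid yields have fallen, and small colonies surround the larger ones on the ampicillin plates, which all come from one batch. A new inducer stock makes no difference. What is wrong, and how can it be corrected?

Most likely the culture is being taken over by cells that have lost the plasmid. The small colonies are satellites, which grow where resistant neighbours have destroyed the ampicillin with beta-lactamase. The same thing happens in broth, so weeks of subculturing explain both the falling yields and the fading rescue. A weak batch of plates would make it worse.

Go back to the original frozen stock, or retransform the mutant with verified plasmid. Pour fresh plates with 100 µg/ml carbenicillin, which holds selection better, adding it once the agar has cooled to about 55°C. Pick large, isolated colonies by 16 hours, confirm rescue and freeze aliquots. Start every experiment from a fresh streak, spin down and resuspend starters to remove beta-lactamase, and keep inducer out until the assay. If the promoter is glucose-repressible, 0.2% glucose during maintenance reduces the burden, but wash it out before inducing.

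To confirm the cause, plate the current culture without antibiotic and patch 50 colonies onto fresh selective plates. Many failures mean plasmid loss. Also streak the plasmid-free mutant on the old batch, and discard those plates if it grows.

If colonies remain resistant but no longer rescue, sequence the whole plasmid, since a costly insert favours mutations or deletions. Should the problem return, move to a lower-copy vector with kanamycin resistance, or integrate the gene into the chromosome.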